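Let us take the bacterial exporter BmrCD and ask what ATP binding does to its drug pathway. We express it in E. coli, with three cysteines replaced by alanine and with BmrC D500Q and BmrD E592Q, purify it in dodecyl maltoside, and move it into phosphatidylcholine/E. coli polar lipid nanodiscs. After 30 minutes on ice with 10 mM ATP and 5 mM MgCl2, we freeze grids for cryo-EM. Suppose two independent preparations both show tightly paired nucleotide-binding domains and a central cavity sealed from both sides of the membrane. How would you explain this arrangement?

ATP binds at the interface between the two nucleotide-binding domains, contacting the Walker motifs of one and the signature region of the other. Pairing these domains pulls the coupling helices together and closes the cytoplasmic entrance to the drug pathway. The D500Q and E592Q substitutions remove the acidic residues at the catalytic positions, so hydrolysis is greatly slowed and the paired state accumulates. At 10 mM ATP and 5 mM magnesium, MgATP should be saturating.

One concern is that residual hydrolysis has produced a later state. With impaired sites, incubation on ice and a large ATP excess, this is unlikely to dominate, and γ-phosphate density can confirm it. Another is that the mutations or nanodisc hold the outer gate shut. They could shift the balance between open and closed forms, but no artefact is needed to explain closure, since the outward opening of an exporter can be brief, especially without drug.

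The arrangement is therefore best explained as an ATP-bound, pre-hydrolysis occluded state. ATP binding has paired the domains and shut the inner gate, while the outer gate rests closed. This fits alternating access, in which the cavity is never open to both sides at once, although the trapped structure does not reveal how long this state lasts during normal transport.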